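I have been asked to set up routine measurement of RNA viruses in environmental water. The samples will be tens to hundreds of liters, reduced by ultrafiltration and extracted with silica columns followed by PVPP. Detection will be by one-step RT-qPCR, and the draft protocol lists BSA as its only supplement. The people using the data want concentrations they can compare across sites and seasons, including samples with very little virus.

First, I will put T4 gene 32 protein in the master mix at 25 ng/µL final, together with 400 ng/µL non-acetylated BSA, for standards as well as unknowns. Concentrated humics can outlast both cleanups, and BSA by itself often leaves most of the resulting delay. The added protein may remove several cycles of it, probably by helping reverse transcription. Betaine and GC enhancers are no substitute and can cause failures.

This rests on little data, and experience elsewhere varies, particularly as a tolerant kit may gain less. I will compare both proteins, each singly, and neither on one plate, using triplicate target RNA spikes in difficult extracts and in water. With native target accounted for, the extract-minus-water ΔCt implies about (1 + E)^ΔCt-fold suppression, where E is fractional efficiency. I will adopt the most reliable mix with the least lag.

Every later sample still needs a spike for each target's own assay. Lags above about two cycles mean dilution or more cleanup and a rerun, and negatives that stay inhibited are inconclusive.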